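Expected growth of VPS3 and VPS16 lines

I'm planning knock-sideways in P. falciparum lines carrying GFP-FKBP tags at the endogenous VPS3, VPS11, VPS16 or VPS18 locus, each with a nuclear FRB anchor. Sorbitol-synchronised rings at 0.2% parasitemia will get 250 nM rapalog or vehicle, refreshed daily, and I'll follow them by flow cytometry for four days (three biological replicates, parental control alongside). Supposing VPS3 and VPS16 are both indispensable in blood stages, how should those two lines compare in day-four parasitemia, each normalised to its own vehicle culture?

Let's start with what each ratio removes. Dividing by a line's own vehicle culture largely cancels its starting inoculum and any fitness cost of the tag or anchor, while the parental control tells us whether rapalog itself slows growth. Four days is about two cycles, so at roughly fivefold multiplication per cycle, our vehicle cultures go from 0.2% to about 5%. A complete first-cycle block leaves 0.2% or less, which is at most about 4% of control.

What doesn't cancel is mislocalisation efficiency, because it acts only in the rapalog arm. Could VPS3 stay at its membranes while VPS16 is pulled into the nucleus? To reach even half of control, the VPS3 line would have to keep about 70% of its normal multiplication in each cycle. That would be a substantial failure of the knock-sideways. It can happen, but both proteins are peripheral subunits exposed to the cytosol, and nothing here makes VPS3 the harder one to capture. We can check the GFP signal after adding rapalog, but we have no reason to predict that failure.

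We should also ask whether the two lines share the same floor. VPS16 belongs to the core of both HOPS and CORVET, whereas VPS3 is CORVET-specific, so they might arrest at different stages, and a DNA stain can still count arrested parasites. Yet even if one line doubled before stopping, we would be comparing roughly 8% of control with 4%. Both would be severe defects, and that gap wouldn't rank the subunits' importance.

So if both are indispensable, we expect similarly strong suppression in the two lines. Their rapalog cultures should stay near the starting parasitemia or rise only slightly, ending at very roughly a tenth of their vehicle controls or less on day four, while the parental ratio stays near one.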